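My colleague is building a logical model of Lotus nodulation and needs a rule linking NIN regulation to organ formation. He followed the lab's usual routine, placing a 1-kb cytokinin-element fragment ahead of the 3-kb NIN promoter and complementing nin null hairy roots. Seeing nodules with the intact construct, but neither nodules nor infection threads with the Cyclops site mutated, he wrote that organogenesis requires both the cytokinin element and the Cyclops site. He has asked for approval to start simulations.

The rule should wait, because it may describe his plasmid better than the plant. The 1-kb enhancer is only marginally sufficient, and this makes nodule formation depend on the Cyclops site. With about 5 kb, mutating that site still prevents root hair infection threads, but nodules can form. Every simulation using his rule would wrongly forbid that outcome.

He should rebuild both constructs with the 472-bp core and its native flanks, approximately 2.4 kb upstream and 2.2 kb downstream. He should then record the fractions of transgenic root systems with threads, with any nodules and with infected nodules, checking the intact version against wild type. Fluorescent rhizobia and sections will distinguish colonised nodules from empty ones. Total minus infected nodules gives the count that matters for his model, namely organs formed without infection.

If nodules persist, the Cyclops site must come out of the rule as an obligatory input. Even the infection rule should allow residual activity, because deleting the native element reduces threads without eliminating them. He should assign no mechanism to the flanks, as none is established.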